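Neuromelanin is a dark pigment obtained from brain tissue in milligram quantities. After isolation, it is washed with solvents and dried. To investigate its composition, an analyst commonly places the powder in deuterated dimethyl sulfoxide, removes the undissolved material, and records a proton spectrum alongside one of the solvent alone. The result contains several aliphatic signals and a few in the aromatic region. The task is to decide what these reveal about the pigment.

A report based on this first spectrum would overstate the pigment's aromatic and protein signals. Roughly 95% of the powder remains undissolved, allowing traces of loosely associated compounds to appear prominent. Because these arrive with the solid, a solvent blank misses them. Reliable assignment requires successive extracts of one pellet.

1. Stir about 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours. Sonication is not required.
2. Centrifuge, reserve the solid, and measure the clear supernatant with WATERGATE suppression. Allow about 8,000 scans at 400 MHz and apply 1.5 Hz line broadening.
3. Repeat on the reserved solid two or three times, using fresh solvent and unchanged settings.
4. Acquire a water-suppressed diffusion (DOSY) spectrum, treating signals that diffuse faster than the 5.1 ppm resonance as suspect.

The aromatic peak at 7.2 ppm vanishes after two or three extractions and must not be attributed to melanin. Dolichol resonances at 1.6, 2.0 and 5.1 ppm should remain. Even the final spectrum mainly describes lipids and cannot measure melanin content, because the melanic portion is proton-poor and effectively invisible.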